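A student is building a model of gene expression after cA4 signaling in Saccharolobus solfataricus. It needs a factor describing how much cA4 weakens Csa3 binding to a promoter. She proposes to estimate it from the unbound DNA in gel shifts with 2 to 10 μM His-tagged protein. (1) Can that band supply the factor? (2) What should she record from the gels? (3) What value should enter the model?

DNA absent from the free band can be either in a soluble complex or in a precipitate, and micromolar His-tagged Csa3 precipitates with DNA.

(1) It cannot. Adding cA4 raises free probe while the faint complex stays, most likely because less DNA precipitates. Converting that rise into an affinity change could give the model a switch that does not exist.

(2) She should run promoter and length-matched unrelated DNA at equal input, each with and without cA4. Free, complex, well and smear signals are each divided by the DNA-only total, and whatever falls short of one is missing. This separates soluble binding from lost material.

(3) She needs the ratio of Kd with cA4 to Kd without, measured in cleared solution. She should spin for 5 minutes at 6000 rpm, check how much protein and DNA remain, and titrate both DNAs by thermophoresis, including a nonbinding analogue. If the promoter ratio stands out from replicate error and the analogue's effect, she should use it. Otherwise she should enter one, and also run the model at two, since weakening of about that size remains possible.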